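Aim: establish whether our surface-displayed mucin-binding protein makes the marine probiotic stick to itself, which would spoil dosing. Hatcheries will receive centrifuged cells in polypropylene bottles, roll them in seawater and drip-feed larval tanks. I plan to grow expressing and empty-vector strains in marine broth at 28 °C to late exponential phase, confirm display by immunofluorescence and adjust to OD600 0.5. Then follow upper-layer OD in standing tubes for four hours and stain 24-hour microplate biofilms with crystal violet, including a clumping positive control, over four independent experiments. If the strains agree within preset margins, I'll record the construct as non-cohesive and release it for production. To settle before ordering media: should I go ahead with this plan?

What matters for dosing is whether cells separate again after being packed together. At OD600 0.5 there are roughly a few hundred million cells per millilitre, occupying well under 0.1% of the volume. In a centrifuged pellet they occupy something like half, about a thousand times more, and remain pressed against their neighbours throughout shipping. Weak adhesion that rarely survives a brief collision could hold such a pellet together.

The settling test also needs fairly large clumps. A single cell sinks roughly a millimetre or less in four hours, and a ten-cell cluster only a few times farther, so small aggregates could leave the upper-layer OD almost unchanged. The positive control shows that strong clumping is detectable, but says little about this weaker kind. Crystal violet mostly measures attachment and growth on plastic, so it does not fill the gap.

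Other concerns carry less weight. Marine broth has approximately the salinity of seawater, making a large ionic effect unlikely, although its peptides might mask some binding. Immunofluorescence guards against a false negative from failed display, and the empty-vector strain accounts for native stickiness. Dilution in the larval tank should discourage new aggregates, but would not necessarily break up those already formed, which could settle in the bottle or lodge in the drip line.

The media can be ordered, with one addition before release. Centrifuge both strains as in production, hold them in the polypropylene bottles at shipping density for the usual time and temperature, then roll them in seawater and drip-feed them. Compare the fraction of cells delivered and their clump sizes by microscopy, early and late in the feed, against preset margins. Whether this protein causes cohesion is unknown, but it is fairly clear that the planned assays alone could pass a construct that doses unevenly.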